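Dear student,

A pull-down is meant to show which proteins associate. Replace a plant immune receptor's recognition domain, and its old partner should stop coming down. Yet the rest of the receptor can hold on to it, so a successful replacement looks like a failure.

Similarly, some vaccine adjuvants stall cultured T cells through both nitric oxide and a prostaglandin. Inhibit nitric oxide production alone and the cells stay stalled. In both cases, an effective intervention is hidden because something else sustains the result. Now to your project.

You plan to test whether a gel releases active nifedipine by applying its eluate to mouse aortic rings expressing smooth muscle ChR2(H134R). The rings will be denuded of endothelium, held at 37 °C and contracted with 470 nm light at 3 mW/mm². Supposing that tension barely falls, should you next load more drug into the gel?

You too would be closing one route and watching only the outcome, which any other open route can sustain. The L-type calcium channel is your recognition domain, or your nitric oxide. Your prostaglandin is probably ChR2, which in bright light apparently admits enough calcium to contract the ring itself. You could reject a perfectly good gel.

Brightly lit aorta contracts almost fully despite L-type block, and its cells also turn alkaline. You cannot inhibit the second route as an immunologist would, since it is your stimulus, so dim it. Record seven-minute responses from 0.01 to 7 mW/mm², with and without fresh 1 µM nifedipine. Find where the drug removes at least 95% of contraction, stay below 0.1 mW/mm² unless you have verified stable intracellular pH, and retest the same eluate there.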